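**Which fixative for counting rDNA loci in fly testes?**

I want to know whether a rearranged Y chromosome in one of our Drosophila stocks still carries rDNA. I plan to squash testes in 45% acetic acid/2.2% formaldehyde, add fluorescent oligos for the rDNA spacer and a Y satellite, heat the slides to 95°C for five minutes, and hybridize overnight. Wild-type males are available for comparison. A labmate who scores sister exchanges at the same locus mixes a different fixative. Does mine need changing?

**Best answer**

No, yours suits the job. Strong acid is a concern in chromosome orientation FISH (CO-FISH), which is probably what your labmate does. There, probes should bind only where a BrdU-containing strand has been nicked and digested away. Fixing in 45% acetic acid can give signal without BrdU, probably by making breaks that exonuclease III can enter, so those squashes get 13% acetic acid/4% formaldehyde.

Your slides go to 95°C. You are deliberately separating the strands throughout the specimen, and your answer does not depend on which strand is exposed. Proceed in the normal way:

1. Dissect testes from young males, handling the wild type alongside your stock.
2. Swell them in 0.5% sodium citrate for 5–10 minutes.
3. Fix for 4–5 minutes in fresh 45% acetic acid/2.2% formaldehyde.
4. Squash under a coverslip, freeze in liquid nitrogen, and flick the coverslip off.
5. Dehydrate in ethanol and let the slides dry completely.
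6. Apply both probes in your hybridization buffer, cover, and heat at 95°C for five minutes.
7. Leave the slides overnight in a dark, humid box at the temperature established for your oligos.
8. Wash in SSC at your usual stringency, counterstain with DAPI, and mount.
9. Find well-spread mitotic figures, identify the Y by its satellite signal, and record whether it also carries rDNA signal.

The wild type should show rDNA on both the X and the Y. In your stock, the X gives you a positive control within each spread, so score only figures where it is clearly labeled. If the rearranged Y is consistently dark in that channel, report that it has no detectable rDNA, since a few remaining copies could fall below your detection limit.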